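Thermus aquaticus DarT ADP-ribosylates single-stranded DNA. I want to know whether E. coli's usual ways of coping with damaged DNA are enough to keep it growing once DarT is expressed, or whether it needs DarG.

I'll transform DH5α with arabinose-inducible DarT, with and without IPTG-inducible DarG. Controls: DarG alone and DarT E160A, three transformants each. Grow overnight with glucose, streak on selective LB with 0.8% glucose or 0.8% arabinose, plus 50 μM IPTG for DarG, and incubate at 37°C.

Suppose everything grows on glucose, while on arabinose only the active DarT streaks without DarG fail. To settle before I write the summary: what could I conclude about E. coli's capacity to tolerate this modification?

Your controls make a good case for what stops growth. The burden of expressing a foreign protein could in principle do it, but growth with E160A and rescue by DarG both point to DarT's catalytic activity.

The harder question is whether these cells have E. coli's usual ways of coping. DH5α carries recA1, so it is defective in homologous recombination and SOS induction. That matters particularly for DarT, because a bulky adduct on single-stranded DNA obstructs replication and leaves gaps that are normally repaired through RecFOR and RecA. Nucleotide excision repair is still present, but it needs a complementary strand, which recombination would help supply. Without SOS, the cells also cannot increase their excision capacity or induce their translesion polymerases. Your host therefore lacks much of the very response you want to test, and every control shares that defect.

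Dose also limits the reading. At 0.8%, arabinose should induce strongly, and it could produce enough adducts to overwhelm even intact repair. A repair-proficient strain may well fail on that plate too, while tolerating a lower level that stops DH5α. Streaks at one strong induction cannot distinguish limited tolerance from none.

For the summary, you could say that catalytically active DarT prevents growth of recA-deficient DH5α under these conditions and that DarG co-expression restores it. You could not conclude that normal E. coli repair is insufficient, or that E. coli generally needs DarG to tolerate the modification. To settle that, put the same constructs into a repair-proficient strain such as BW25113 and its isogenic ΔrecA derivative, ideally adding ΔuvrA, and spot serial dilutions across a range of arabinose concentrations. Better survival of the parent would show RecA-dependent tolerance. If the parent also fails unless DarG is present, you can then say that its own repair is insufficient at that expression level.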